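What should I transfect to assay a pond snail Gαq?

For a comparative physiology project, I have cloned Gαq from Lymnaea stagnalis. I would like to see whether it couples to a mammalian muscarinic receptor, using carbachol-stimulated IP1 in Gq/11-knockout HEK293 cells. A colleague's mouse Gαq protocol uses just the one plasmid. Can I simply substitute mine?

I would begin with snail Gαq, RIC-8A and M3 cotransfected. Nematode Gαq can appear dead under the mouse protocol and need both additions at once, with neither helping detectably by itself. If yours behaves similarly, adding them in turn would wrongly suggest that it cannot couple.

This is only a starting point for a snail, and even nematode results are mixed between labs. Check with four parallel conditions: no additions, RIC-8A, M3 and both. Match each with cells lacking Gαq, and trust only dose-dependent IP1 increases above those controls in three independent transfections.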